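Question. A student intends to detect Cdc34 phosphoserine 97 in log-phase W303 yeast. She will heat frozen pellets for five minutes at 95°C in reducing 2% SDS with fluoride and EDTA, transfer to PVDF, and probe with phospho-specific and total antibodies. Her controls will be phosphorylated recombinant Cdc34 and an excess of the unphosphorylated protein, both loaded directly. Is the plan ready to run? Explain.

Model answer. The obvious concern, that the antibody might bind unmodified Cdc34, is covered by the unphosphorylated control.

The weakness is that nothing known to carry the modification travels through the whole procedure. When controls test only protein recovery and detection, all of them can pass even though preparation has erased the signal of interest. Here the total antibody vouches for Cdc34 and the standard vouches for the blot, so she could confidently, and wrongly, call the cellular protein unphosphorylated.

At this site, heating cells in SDS can eliminate the phospho band despite phosphatase inhibitors, with total protein still detectable. This is an unexplained finding about one site and antibody, and most phosphoserines tolerate brief boiling.

She should first add a second pellet from the same culture, broken with glass beads in cold 1% Triton buffer with 50 mM NaF, 5 mM EDTA and protease inhibitors. After adding loading buffer, she should leave half unheated and heat half at 95°C for five minutes, then run 50 µg of all three preparations together. A band confined to the unheated half means she should omit heating. A band in both halves, but not in the hot extract, implicates another feature of that extraction. In either case she should use bead lysis.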